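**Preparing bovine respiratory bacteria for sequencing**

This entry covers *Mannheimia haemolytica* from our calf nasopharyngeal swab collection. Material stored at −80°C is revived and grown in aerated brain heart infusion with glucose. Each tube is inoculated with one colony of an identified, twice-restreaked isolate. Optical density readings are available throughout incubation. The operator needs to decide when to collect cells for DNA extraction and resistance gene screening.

Total growth can give the wrong harvest time when a whole swab goes into broth, because abundant species may level off while a scarce target is still increasing. That situation calls for species-specific curves in known positives. Here each tube starts from a purified colony, so the optical density curve already belongs to the target. Harvest by optical density as usual.

1. **Check the source plate and label.** Uniform colonies and a matching identification record confirm that the intended isolate is going into the tube.
2. **Inoculate the broth and incubate it at 35°C with aeration.** Include an uninoculated tube, which serves as both a blank and a check on the medium's sterility.
3. **Read optical density at 600 nm at the start and about hourly.** Dilute dense samples into the instrument's linear range so that detector limits are not mistaken for a plateau.
4. **Harvest as the curve begins to flatten.** Late exponential or early stationary cultures provide plenty of intact cells. There is no second species to wait for, and a qPCR time course would not improve the decision.
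5. **Streak a loopful on blood agar, then pellet the cells.** This routine purity plate can reveal contamination introduced during handling before money is spent on sequencing.
6. **Extract and quantify the DNA.** Use a fluorometric assay and compare the yield with the library kit's requirement. If there is too little, pellet a larger volume next time, since prolonged incubation can lead to cell lysis.
7. **Sequence and calculate coverage.** Divide the bases assigned to the isolate by its genome size. Obtain more reads if coverage is low, because genes can be missed through insufficient sampling.
8. **Report the result for that isolate.** Record the harvest time and density so that the preparation can be repeated. One colony does not represent every strain the calf carried.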